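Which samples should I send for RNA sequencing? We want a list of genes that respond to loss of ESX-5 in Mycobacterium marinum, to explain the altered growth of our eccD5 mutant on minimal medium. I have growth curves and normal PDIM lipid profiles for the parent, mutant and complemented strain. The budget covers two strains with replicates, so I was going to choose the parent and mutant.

Run an ampicillin disc test on all three strains before choosing. Cells normally need eccD5 unless their outer membrane leaks, so your mutant may carry a second defect with its own expression signature. Normal PDIM eliminates just one possible cause.

Dilute OD600 1.0 cultures tenfold in 0.5% agar at 37°C and layer 10 ml onto 7H10 plates, making at least three per strain. Use discs containing 200 µg ampicillin and 25 µg clavulanic acid. When the lawns fill in, compare zone areas, π × (diameter/2)², against replicate scatter and ideally a known leaky strain. Resolve narrow differences with ethidium bromide uptake.

If the mutant is hypersensitive and complementation restores PE_PGRS secretion without restoring resistance, the background is probably at fault. In that case, sequence the mutant and complemented strain, and describe your list as specific to a permeable background. Your original pairing would mix the two effects.

If all three match, verify the deletion before proceeding, and remember that other mutations remain possible. Sensitivity in the mutant alone would unexpectedly implicate eccD5.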